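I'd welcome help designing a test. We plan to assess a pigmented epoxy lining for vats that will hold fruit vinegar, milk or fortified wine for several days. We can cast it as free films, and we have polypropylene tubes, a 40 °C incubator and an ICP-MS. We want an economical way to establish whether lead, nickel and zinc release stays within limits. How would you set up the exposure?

You have several unlike exposures to cover cheaply, which invites choosing the harshest and skipping the others. But there may be no single harshest. A liquid that readily dissolves one ingredient of a compounded material can barely touch another.

For metals the instinctive choice is acid. That would cover your vinegar, but might underestimate release into milk or wine and approve the lining wrongly.

Elastomers show the danger: some pass easily in 3% acetic acid yet release far more lead or nickel into 50% ethanol, occasionally over a hundred times the lead. The mechanism is uncertain, so I can only suspect that your epoxy might do likewise. A paired test should tell you.

Use both of those liquids, and save money by omitting water and 10% ethanol, which generally extract less from elastomers. Immerse separate replicate films at 2 mL per cm² for ten days at 40 °C, taking blanks of each liquid through every step. Evaporate the ethanol and restore the volume before measurement. Repeat anything borderline, and judge each metal by whichever liquid extracts more of it.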